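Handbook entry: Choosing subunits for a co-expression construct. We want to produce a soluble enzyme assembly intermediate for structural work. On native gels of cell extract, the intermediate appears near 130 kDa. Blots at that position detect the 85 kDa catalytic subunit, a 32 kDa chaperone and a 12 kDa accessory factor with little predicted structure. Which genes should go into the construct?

Assign the band before ordering DNA. The masses total 129 kDa, but a disordered factor can push its complex far above that position while its own oligomers enter the band.

1. List free subunits, self-oligomers and complexes, because one band can hold several species.
2. Run dilutions of each purified protein on native and SDS gels. A native ladder collapsing to one SDS band suggests self-oligomerization.
3. Most importantly, reconstitute the candidate complexes at small scale, verify their composition and run them cold beside extract. Commercial markers cannot show where these complexes migrate.
4. Blot whole lanes for all three proteins, since the trio may sit much higher.
5. Compare knockout and rescue lines by gel and co-immunoprecipitation, because binding should track the band. Measure expression, as excess factor may oligomerize.
6. Choose genes where migration and binding agree. If only the subunit–chaperone pair matches, co-express that pair and label the assignment as inferred.

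Results differ between labs, so confirm the positions in our gel system.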